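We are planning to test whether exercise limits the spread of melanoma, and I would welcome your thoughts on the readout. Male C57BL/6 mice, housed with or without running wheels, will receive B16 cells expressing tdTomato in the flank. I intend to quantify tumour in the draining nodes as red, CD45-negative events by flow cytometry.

The usual red, CD45-negative gate can admit follicular dendritic cells, which also lack CD45. With EO771 tumours in C57BL/6 females, they accumulate tdTomato however well the tumour spreads. Your melanoma needs checking.

Stain sections from several nodes per group with CD21/35, IgD and DAPI, alongside nodes draining unlabelled tumours. Confirm that networks are visible and that identically processed labelled tumour still fluoresces. If network red exceeds the control, exclude it. I would then count intact, nucleated, CD21/35-negative red cells at matched primary sizes, an approach not yet tested against flow, and validate your gate against those counts. Either way, exclude macrophages.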